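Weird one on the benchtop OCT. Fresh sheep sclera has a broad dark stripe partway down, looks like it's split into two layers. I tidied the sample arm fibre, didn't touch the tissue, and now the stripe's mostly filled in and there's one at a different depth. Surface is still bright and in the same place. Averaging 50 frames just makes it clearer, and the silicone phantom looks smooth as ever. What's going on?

This is almost certainly a polarisation artefact. Scleral collagen is birefringent, so the light's polarisation changes with depth. Wherever the returning light is nearly orthogonal to the reference light, the two barely interfere and you get a dark band. Moving the fibre changed the polarisation reaching the tissue and returning from it, which shifted that depth.

The rest fits too. The surface echo hasn't passed through any collagen, and silicone has very little birefringence. Averaging sharpens the stripe because it reduces speckle and noise while the fading stays the same in every frame.

To confirm it, leave the tissue still and watch the live B-scan while turning the polarisation paddles in either arm, or gently reshaping a fibre loop. The band should move or fade, whereas a real split would stay at the same place in the tissue. If a remnant persists at every setting, tilt the sample by 5 to 10 degrees to check for angle-dependent scattering, and use histology if you still suspect a cleft.

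For clean structural images, take two scans with the reference polarisation in orthogonal states, keeping the reference power the same. In practice, find two paddle settings where the bright band in one fills the dark band in the other. Add the linear intensities before taking the log, and use three or four settings if some banding remains. Keep the sclera moist with saline meanwhile, since drying changes its scattering and thickness.

If you'll be imaging sclera routinely, polarisation-diverse detection is the lasting fix, using a polarising splitter and two detection channels whose intensities you sum. Full polarisation-sensitive OCT is only worth it if you want to measure the collagen organisation itself.

Finally, tape the fibre down in loose loops, and optimise the paddles on sclera, because the phantom won't reveal this problem. Recheck any earlier layer boundaries or attenuation fits, as the banding could have biased both.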